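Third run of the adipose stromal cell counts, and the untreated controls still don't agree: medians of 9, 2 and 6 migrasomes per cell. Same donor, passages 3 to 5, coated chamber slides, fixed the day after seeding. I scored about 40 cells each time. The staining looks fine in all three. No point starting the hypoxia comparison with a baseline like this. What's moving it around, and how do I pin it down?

My best bet is differences in local cell density and time since seeding, since crowding limits trails and "the day after" can span many hours. Next come coating and wash losses, because good staining doesn't mean the fibres survived. Sampling could contribute too, as the median of 40 skewed counts is jumpy. Passage alone fits less well, given the rebound.

First I'll rescore the existing images blind, noting neighbour distances and broken fibres, and bootstrap each median. Wide, overlapping intervals would suggest sampling, fewer migrasomes in crowded fields would suggest density, and snapped fibres in run two would suggest handling.

Then I'll run three independent seedings from one frozen bank at one passage, with the same serum lot and confluence at harvest. I'll seed 2,000 cells/cm² on freshly coated glass and fix at exactly 18 hours with warm 4% paraformaldehyde, never draining the wells. Scoring 100 cells across three wells at preset positions, zeros included, will separate well variation from run variation. One well counted live will reveal fixation losses.

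If the wells agree but the runs still differ, hypoxia needn't wait. I'll pair it with a normoxic slide from the same suspension in each of four or five runs, fix immediately to limit reoxygenation, and analyse the differences within runs.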